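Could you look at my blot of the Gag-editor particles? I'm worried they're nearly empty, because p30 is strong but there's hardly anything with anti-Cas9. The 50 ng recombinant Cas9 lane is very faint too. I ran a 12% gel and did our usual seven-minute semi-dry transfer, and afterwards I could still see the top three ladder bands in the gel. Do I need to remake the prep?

No, keep the prep. The faint Cas9 standard and retained ladder bands point to poor transfer of large proteins. Small p30 transfers easily, whereas the editor is roughly 180 to 220 kDa, and larger still with Gag attached.

1. Rerun on a 3 to 8% Tris-acetate or 6% Tris-glycine gel, with 10, 50 and 100 ng Cas9 standards. Run p30 separately.
2. Wet transfer to 0.45 µm PVDF overnight at 30 V and 4°C, with 10% methanol and 0.05% SDS.
3. Confirm that the top ladder bands transferred before probing.

If the standards remain faint, replace the antibody or detection reagent. Suspect poor loading only if they are strong and the particle lane stays weak. Meanwhile, dose some 293Ts, since editing is the test that matters.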